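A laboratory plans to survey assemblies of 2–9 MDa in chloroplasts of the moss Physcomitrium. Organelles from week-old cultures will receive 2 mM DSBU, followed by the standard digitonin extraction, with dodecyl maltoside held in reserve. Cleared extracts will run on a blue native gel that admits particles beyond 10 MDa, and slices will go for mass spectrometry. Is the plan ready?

One might fear that such particles will not enter the gel, but its pores accommodate the whole range.

The weak point is an extraction designed for untreated material being applied after a hardening step. Added bonds can change solubility, and whatever stays insoluble is discarded unseen at the clearing spin.

In Arabidopsis, prior DSBU treatment largely defeats digitonin, probably by binding the densely packed thylakoids into a mass. The reserve detergent recovers little above 2 MDa. Should moss respond similarly, both attempts would yield sparse profiles, and their agreement would make the false picture more convincing.

The plan therefore needs a pilot using SDS, with cross-links relied upon to maintain the assemblies. Treat with 1 mM DSBU, extract in 1% SDS for 20 minutes at room temperature, and clear at 20,000 × g for two minutes. Leave Coomassie out of both sample and cathode buffer, adding 0.1% SDS to the latter. Test the two original detergents on the same preparation. Adopt SDS if it gives more protein and cross-links in the target slices, and if that signal depends on DSBU.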